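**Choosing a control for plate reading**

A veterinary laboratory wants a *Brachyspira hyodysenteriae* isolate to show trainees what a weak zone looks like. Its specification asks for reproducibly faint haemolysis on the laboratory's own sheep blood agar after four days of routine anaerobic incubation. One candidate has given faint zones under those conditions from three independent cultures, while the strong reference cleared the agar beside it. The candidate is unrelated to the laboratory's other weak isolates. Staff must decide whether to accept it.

The usual approach is to compare the candidate with a strong reference under one condition. Its flaw appears when the result is taken to describe the strain's general capacity. Some isolates look weak on agar and in broth at OD600 0.25, yet match the reference near 0.55. A capacity label for surveillance or genetic analysis therefore needs a denser harvest too, particularly for an isolate outside the known weak lineage.

Here, however, the specification defines the trait as appearance on one agar after one incubation period. The laboratory has measured exactly that. Even full activity in dense broth would leave the candidate suitable, so its ancestry gives no reason for further testing.

Proceed with the ordinary plate comparison. Confirm that the cultures were pure and grew well, that the reference gave its expected clearing, and that the candidate's zone was consistently fainter. Then accept the isolate and record it as weakly haemolytic on that agar at four days. The record should make no claim about its activity in broth or its ability to cause disease.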